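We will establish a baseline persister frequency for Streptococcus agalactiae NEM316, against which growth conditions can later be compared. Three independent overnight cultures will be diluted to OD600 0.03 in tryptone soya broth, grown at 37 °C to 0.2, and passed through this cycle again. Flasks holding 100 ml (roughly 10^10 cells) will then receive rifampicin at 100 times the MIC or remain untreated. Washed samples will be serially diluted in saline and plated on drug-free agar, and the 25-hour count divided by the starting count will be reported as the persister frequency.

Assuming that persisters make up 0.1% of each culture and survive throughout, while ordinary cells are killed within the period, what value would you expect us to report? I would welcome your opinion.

The obvious expectation is 0.001, since about 10^7 persisters would remain from 10^10 cells. That assumes nothing multiplies during treatment.

Could heritable mutants add to the count? Merely tolerant ones would be too rare to matter, but resistant ones can grow. Single rpoB substitutions confer rifampicin resistance, often far beyond 100 times the MIC, and occur at roughly one cell in 10^8. Each flask therefore probably starts with around a hundred, and the regrowth cycles will not remove them. They need about 17 doublings to match the persisters, or roughly 9 to 13 hours at 30 to 45 minutes each. With plenty of unused broth, they could approach stationary density by 25 hours, and drug-free agar will count them all.

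I therefore expect a value far above 0.001, possibly near or above 1, that mainly measures resistant outgrowth. Plate in parallel on rifampicin agar and take earlier samples to reveal the rebound. For the baseline, use a bactericidal drug without easy single-step resistance, such as penicillin.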